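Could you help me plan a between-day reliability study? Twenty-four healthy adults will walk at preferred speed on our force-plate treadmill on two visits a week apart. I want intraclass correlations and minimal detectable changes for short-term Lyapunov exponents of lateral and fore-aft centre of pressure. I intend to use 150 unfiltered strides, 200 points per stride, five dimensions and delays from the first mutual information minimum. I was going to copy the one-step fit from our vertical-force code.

Start by plotting both centre-of-pressure curves out to their plateaus for a few people, because your reliability figures will describe whichever portion you fit. Expect the lateral rise to take 1.5–2 strides and the fore-aft rise longer. Vertical force is done in about 0.5–0.75 stride, so the step that covers most of its rise captures only the beginning of yours.

Overlay step and stride fits, then nudge their endpoints. These curves fluctuate, and a fixed window is worth keeping only if it stays inside both rises with little change in slope.

To describe the whole rise, add a fit over 10–90% of the maximum. Since units offset a log curve, I would tentatively use the first crossings of 10% and 90% of the distance from starting value to maximum. Report that rule and the curve length, and hold both constant across visits.

This fit may or may not repeat better between days. Fix both methods in advance, and calculate your intraclass correlations and detectable changes for the 10–90% and one-step slopes side by side.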